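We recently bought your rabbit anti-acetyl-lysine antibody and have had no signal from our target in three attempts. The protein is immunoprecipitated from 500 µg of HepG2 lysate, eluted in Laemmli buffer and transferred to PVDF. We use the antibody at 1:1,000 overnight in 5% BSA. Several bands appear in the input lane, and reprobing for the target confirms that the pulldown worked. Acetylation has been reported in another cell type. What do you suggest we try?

Most likely, too little of your target is acetylated in HepG2 cells, or the modification is lost during the pulldown. The input bands suggest that the antibody and detection are working.

Treat cells with 1 µM trichostatin A and 10 mM nicotinamide for four to six hours, and keep both in the lysis and wash buffers to block the two deacetylase families. Increase the lysate to 1–2 mg and load 90% of the eluate for acetyl-lysine, saving the rest for the target blot. Try our antibody at 1:500 in BSA with a high-sensitivity substrate.

Run untreated cells and an IgG pulldown alongside, plus the published cell type and stimulus if possible. Stronger histone or tubulin bands in the treated input will confirm that the treatment worked. Signal only in the published cells would point to a biological difference. If your target runs near 50 or 25 kDa, use a conformation-specific secondary to avoid IgG chains.

If it stays blank, coexpress the relevant acetyltransferase, or p300 if that is unknown, to try to generate a positive control. Pan-acetyl-lysine antibodies also have sequence preferences, so ours may miss your site. A site-specific antibody would address that, but the best fallback is mass spectrometry of the immunoprecipitated band from treated cells, which can also identify the lysine.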